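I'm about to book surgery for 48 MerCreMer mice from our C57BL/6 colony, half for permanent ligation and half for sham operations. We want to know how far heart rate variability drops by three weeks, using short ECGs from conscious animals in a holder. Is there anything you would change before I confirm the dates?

Hold the booking, because all 48 could go toward a null result. In restrained MerCreMer mice, infarction barely moves variability on C57BL/6, whereas C57BL/6 × 129/Sv hybrids end up roughly 60–80% below unoperated animals. Labs differ on this, so first compare a smaller batch of your ligated and sham mice, using ten-minute ECGs on day 7. A clear fall means you can confirm the dates. If there is none despite verified infarcts and sufficient numbers, try ligated and sham F1 hybrids in a pilot, ligating at least twice as many as you need, since about half die.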